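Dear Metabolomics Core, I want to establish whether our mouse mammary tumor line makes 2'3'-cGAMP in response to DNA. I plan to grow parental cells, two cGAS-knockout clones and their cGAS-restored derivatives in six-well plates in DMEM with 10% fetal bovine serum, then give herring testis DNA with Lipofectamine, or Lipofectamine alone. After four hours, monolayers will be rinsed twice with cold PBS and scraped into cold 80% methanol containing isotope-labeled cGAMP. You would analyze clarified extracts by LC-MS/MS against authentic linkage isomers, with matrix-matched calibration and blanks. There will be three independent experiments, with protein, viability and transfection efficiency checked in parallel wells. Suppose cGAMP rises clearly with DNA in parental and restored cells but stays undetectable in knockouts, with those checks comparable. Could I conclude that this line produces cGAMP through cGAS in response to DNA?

Your conclusion rests on whether the peak is really 2'3'-cGAMP and whether its absence in the knockouts could reflect something other than losing cGAS. On identity, linkage isomers share a mass and some fragments, but comparison with authentic standards lets us distinguish them by retention and fragmentation. Contaminating nucleotide from the DNA or reagent is an unlikely explanation, because the knockouts receive the same mixture and would show it too.

Knockout clones can differ from their parent in DNA uptake, cell mass or survival after transfection, any of which could lower the signal. Your parallel wells address those possibilities, and recovery of the response when cGAS is restored in both clones argues strongly against clonal or off-target effects. Restored cells may express more cGAS than normal, but the parental response shows that the endogenous amount is sufficient. Lipofectamine alone is also not physically identical to a DNA complex, and transfection stress could release some mitochondrial DNA. Comparable viability makes gross damage unlikely, and your claim does not depend on which DNA molecules the enzyme binds.

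Extraction losses and ion suppression could vary between samples, but the labeled cGAMP enters with the methanol and should track the analyte through both. Seeing that standard in knockout extracts makes a missing endogenous peak meaningful. Rinsing discards exported cGAMP, and mammary tumor cells may degrade it outside the cell through ENPP1. That would matter for estimating total production or interpreting a negative result, but it is very unlikely to create a DNA-induced rise that disappears and returns with cGAS. You also need no interferon readout, since you are making no claim about downstream signaling.

Given the pattern you describe, you could conclude that this line produces 2'3'-cGAMP through cGAS in response to transfected DNA, with undetectable meaning below the assay's detection limit. I am highly confident in that reading and consider the risk of a misleading result small, so please go ahead as planned.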